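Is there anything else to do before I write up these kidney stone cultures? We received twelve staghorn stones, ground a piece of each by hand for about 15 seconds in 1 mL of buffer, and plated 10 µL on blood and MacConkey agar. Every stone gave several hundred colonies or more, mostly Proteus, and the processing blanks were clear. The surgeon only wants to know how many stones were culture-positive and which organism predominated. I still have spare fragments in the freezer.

Brief hand grinding is the usual preparation, and its weakness is that it can leave organisms trapped in coarse fragments. That matters when a stone holds so few survivors that the suspension is near 100 CFU/mL, the level of one colony per plate. A little less release can then produce a false negative, and a short bead-beating cycle is the better choice.

Your counts are nowhere near that level. Several hundred colonies multiplied by 100 is tens of thousands of CFU/mL, and all twelve stones grew. You have no negative result that better release could overturn, and heavily colonized stones generally grow however they are crushed. The clear blanks also argue against contamination during processing.

Go ahead and report twelve of twelve as positive, with the predominant organism identified for each. State the grinding time, plated volume and incubation conditions, and give uncountable plates as lower bounds. Add the ordinary caveat that routine plates miss anaerobes and some fastidious organisms. You can leave the spare fragments in the freezer, because reprocessing is unnecessary for this question.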